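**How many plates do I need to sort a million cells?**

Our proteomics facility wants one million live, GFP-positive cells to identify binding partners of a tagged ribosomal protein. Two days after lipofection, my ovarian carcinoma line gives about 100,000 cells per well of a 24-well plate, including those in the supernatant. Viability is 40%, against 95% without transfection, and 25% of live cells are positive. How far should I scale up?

**Best answer:** Yield equals total cells × viable fraction × positive fraction among viable cells. Yours is 10,000 per well, so you would need 100 wells before sorting losses. But scaling now means paying for cultures that mostly die. Much of that death may be caspase-dependent apoptosis, and blocking it can lift both fractions in the formula.

First, pilot the pan-caspase inhibitor Q-VD-OPh. Put 1 µL of 50 mM stock in DMSO into 500 µL of complete medium, making 100 µM. Wait 20 minutes, add the complexes, and maintain the inhibitor until harvest at 48 hours, even if you feed the cells.

Few lines have been tested, so run triplicates with matched DMSO and untransfected controls. Include 10 and 30 µM in case less works equally well. Recalculate yield from pooled floating and attached cells, divide one million by it, and allow extra for sorter recovery.

Rescued cells may still be stressed, so treat signaling proteins among your hits cautiously. Skip the inhibitor if the interactions you seek depend on caspases.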